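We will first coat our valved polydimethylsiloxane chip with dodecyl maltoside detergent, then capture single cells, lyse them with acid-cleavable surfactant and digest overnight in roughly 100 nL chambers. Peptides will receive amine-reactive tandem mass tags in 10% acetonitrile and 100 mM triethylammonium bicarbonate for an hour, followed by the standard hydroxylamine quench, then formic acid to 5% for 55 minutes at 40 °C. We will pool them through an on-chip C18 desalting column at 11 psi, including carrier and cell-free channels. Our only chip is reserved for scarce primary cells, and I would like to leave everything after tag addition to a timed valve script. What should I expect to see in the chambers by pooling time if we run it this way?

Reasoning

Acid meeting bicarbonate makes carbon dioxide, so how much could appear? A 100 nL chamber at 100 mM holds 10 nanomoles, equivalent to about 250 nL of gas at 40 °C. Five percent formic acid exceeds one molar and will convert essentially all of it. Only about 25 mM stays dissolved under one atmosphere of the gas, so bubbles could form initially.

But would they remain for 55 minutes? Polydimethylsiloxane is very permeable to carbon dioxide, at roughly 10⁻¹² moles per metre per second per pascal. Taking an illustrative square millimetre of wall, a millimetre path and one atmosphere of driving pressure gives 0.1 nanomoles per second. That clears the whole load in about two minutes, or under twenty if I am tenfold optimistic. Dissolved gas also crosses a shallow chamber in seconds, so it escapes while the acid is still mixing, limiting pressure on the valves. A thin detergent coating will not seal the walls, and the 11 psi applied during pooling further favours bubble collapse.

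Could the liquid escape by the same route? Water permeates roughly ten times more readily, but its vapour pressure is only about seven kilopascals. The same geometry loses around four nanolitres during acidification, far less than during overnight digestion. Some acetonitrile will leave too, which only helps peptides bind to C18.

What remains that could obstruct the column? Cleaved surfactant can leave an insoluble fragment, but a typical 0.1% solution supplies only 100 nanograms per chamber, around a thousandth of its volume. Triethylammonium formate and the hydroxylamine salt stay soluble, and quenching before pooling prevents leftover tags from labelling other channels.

These estimates all treat the walls as chemically inert. With one chip and nobody watching, is that safe for a quench borrowed from tube protocols? Nothing in the set-up lets me calculate the answer. It has been found experimentally that hydroxylamine followed by formic acid can produce bubbles and darken polydimethylsiloxane channels. Hydroxylamine decomposition is suspected but unproven, and the evidence is thin. Quenching with Tris, whose primary amine also consumes leftover tag, avoids the trouble even with bicarbonate present.

As written, then, I would expect bubbles and darkened chambers, possibly with displaced sample. I would change the script to add 200 mM Tris at pH 8 to about 50 mM final, shake for one hour, and then acidify as planned. Before loading cells, run that revised sequence with reagents alone and confirm that the chambers stay as clear after acid as they were after labelling. I am moderately confident in the prediction, and the substitution costs little beside losing your only chip.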